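A yeast biologist would naturally assume that a protein seen in clumps inside warmed cells will sink with those clumps in a centrifuge. After mild heat, though, it can be missing from the pellet while standard markers remain, probably because it lets go when the cells are broken.

Users of baculovirus, a vehicle for delivering genes and proteins, face something similar. Filtering a concentrated stock spares gene delivery but can cripple protein delivery, probably by tearing a loose envelope. In each case, a durable component gives false reassurance about a delicate one.

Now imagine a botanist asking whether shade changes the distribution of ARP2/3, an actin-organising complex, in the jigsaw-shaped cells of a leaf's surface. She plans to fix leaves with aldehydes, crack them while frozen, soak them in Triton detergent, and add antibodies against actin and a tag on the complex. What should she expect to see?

She may see handsome actin and very little ARP2/3, whatever the lighting. Actin is her durable marker, and the detergent soak is her cell breakage or filtration. A real response to shade could go down the sink.

Although ARP2/3 withstands 1% Triton in isolated membrane fragments, it can wash out of aldehyde-fixed cells, presumably because it is incompletely anchored. How much goes is unknown, as is whether gentler saponin helps. What works is tethering it with the crosslinker MBS. She should apply 400 µM for 20 minutes before any aldehyde, then 200 µM throughout the hour of fixation, with 0.05% Triton in both baths, and afterwards crack the leaves and soak them in 0.1% Triton, keeping some leaves without MBS for comparison.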